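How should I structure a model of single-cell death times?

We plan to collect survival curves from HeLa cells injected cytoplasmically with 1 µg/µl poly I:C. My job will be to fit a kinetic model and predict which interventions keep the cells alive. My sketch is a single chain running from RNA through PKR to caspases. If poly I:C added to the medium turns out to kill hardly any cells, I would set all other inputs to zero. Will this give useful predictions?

Your chain might fit the curves, but it would wrongly predict that removing TRIF, the adaptor used by TLR3, does nothing. In these cells, fast and complete killing takes TRIF as well as PKR. Your medium-only control hides this because it tests TRIF with PKR switched off. Active PKR makes the TRIF signal fatal, at least in part through loss of cFLIP, a brake on caspase 8.

The model needs an interaction term, so collect data that constrain it.

First, record injection time courses for wild-type cells and for cells lacking PKR, TRIF or both. Expect most wild-type cells to be dead by about six hours, poor killing without PKR, partial rescue without TRIF, and total rescue in the double knockout.

Second, measure the interaction itself. Put gyrase B–PKR into the PKR knockout so that 10 nM coumermycin A1 activates the kinase. Follow four conditions for 12 hours: vehicle, coumermycin, 5 µg/ml poly I:C in the medium, and both agents. With survival expressed as a fraction of the vehicle control, independent action predicts S(both) = S(coumermycin) × S(RNA). That comes to roughly one half, whereas almost no cells survive the combination.

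Third, constrain the link by blotting cleaved caspase 8 and both cFLIP isoforms at 3 hours. Your model should reproduce sensitisation to external RNA when cFLIP is knocked down, and partial rescue from the combination when it is overexpressed.

Fourth, inject after six hours in 20 mM ammonium chloride or 20 µM chloroquine, staining stress granules to verify that PKR remains responsive. Both acidification inhibitors lessen death.

Finally, leave the step upstream of TRIF generic, because its sensor and route are unsettled. Labelling it TLR3 requires that TLR3 knockdown protect as well as TRIF knockdown. Proposing transport from the cytosol requires a leakage control, in which you expel the same dose beside PBS-injected cells and score nuclear IRF-3.

Build the model with two inputs, and let PKR control how lethal the TRIF input is.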